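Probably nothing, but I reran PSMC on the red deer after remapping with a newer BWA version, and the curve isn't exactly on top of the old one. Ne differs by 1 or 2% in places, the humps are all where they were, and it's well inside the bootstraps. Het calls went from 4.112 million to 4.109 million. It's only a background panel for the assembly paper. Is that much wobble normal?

Yes, that much wobble is normal. Different BWA versions can place or score a few ambiguous reads differently, which nudges borderline sites across your depth and quality thresholds. Your het count changed by about 0.07%, and PSMC can easily turn small input changes into 1 or 2% in individual intervals because neighbouring estimates trade off against each other. With the humps in place and the difference well inside the bootstraps, you have the same result.

Use whichever run matches the alignments in the rest of the assembly paper, take the bootstraps and heterozygosity figure from that same run, and give its BWA version in the methods. There is no need to rerun anything or mention the comparison.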